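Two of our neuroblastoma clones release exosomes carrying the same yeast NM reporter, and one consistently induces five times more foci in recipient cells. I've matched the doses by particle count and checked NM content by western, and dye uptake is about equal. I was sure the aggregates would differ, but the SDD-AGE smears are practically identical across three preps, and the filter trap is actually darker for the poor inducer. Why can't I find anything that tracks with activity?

My best bet is small oligomers, which both assays miss. SDD-AGE resolves them poorly and only shows SDS-resistant material, and a filter trap favours large aggregates. The darker signal may therefore mean that the poor inducer packs its NM into fewer, larger pieces with fewer growing ends.

Cross-link before adding detergent. Treat intact, NM-matched exosomes in PBS with fresh 0.005% glutaraldehyde for 15 minutes at 37°C, quench with Tris, and blot from a 4 to 12% SDS gel, keeping the top. Compare monomer, small oligomers and larger material. Include untreated aliquots and exosomes carrying only soluble NM, which can smear after cross-linking even when their lysate doesn't.

More oligomers wouldn't prove they cause the activity, so lyse both preps, sonicate half of each, and lipofect a dilution series at matched NM, with a lipofection-only control. If sonication closes the gap, seed size and number are the likely explanation. Confirm this on a sucrose gradient after mild detergent lysis, measuring NM and seeding in every fraction.

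If lipofection alone closes the gap, look at delivery, since dye uptake doesn't report escape from endosomes. Putting VSV-G on both clones' vesicles should then narrow the difference. Also compare proteinase K protection with and without Triton, as the poor inducer's NM may be stuck outside.

If the gap survives both treatments, the clones may carry different conformational variants, which can give identical smears. Compare limited proteolysis patterns and solubility in SDS across a temperature series.

Should none of that separate them, float the vesicles on iodixanol to look for a rare active subpopulation. Keep every comparison in the linear range of the dose response.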